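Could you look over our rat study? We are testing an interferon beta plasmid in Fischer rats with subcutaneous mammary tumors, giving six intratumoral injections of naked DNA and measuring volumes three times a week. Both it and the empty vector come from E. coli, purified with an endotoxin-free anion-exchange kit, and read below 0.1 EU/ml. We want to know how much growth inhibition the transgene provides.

Repurify both plasmids identically with Triton X-114 before dosing. Kit preparations can slow tumors despite passing endotoxin testing, probably through a bacterial immunostimulant the assay misses. That background could inflate or obscure your transgene's effect.

Use endotoxin-free reagents throughout.

1. Mix the detergent with ten volumes of TE, pH 8.0. Hold for six hours at 4°C and overnight at 37°C, keeping the lower layer. Perform three rounds.
2. Bring DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex with 0.03 volumes of detergent, ice for 15 minutes, and warm at 37°C for ten.
4. Spin at 400 × g for two minutes at room temperature and collect the upper phase. Extract three times altogether.
5. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, redissolve in TE, and dilute in PBS.

The evidence is limited and comes from mice, so first compare rat growth curves with PBS, kit-only vector, and extracted vector. Judge interferon against extracted vector.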